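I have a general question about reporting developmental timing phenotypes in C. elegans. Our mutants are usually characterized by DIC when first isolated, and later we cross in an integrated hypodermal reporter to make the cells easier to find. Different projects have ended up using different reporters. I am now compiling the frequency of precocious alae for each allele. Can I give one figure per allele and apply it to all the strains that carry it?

List each combination of allele and reporter separately until you have shown that they agree. An integrated multicopy reporter can change penetrance drastically. In a lin-42 null, scm::gfp all but abolishes precocious alae and mlt-10::gfp removes them from most animals, whereas elt-5::his-24::mCherry has little effect. Clearing one hypodermal reporter therefore tells you nothing about the next.

Grow each marked mutant beside its unmarked counterpart, well fed and uncrowded, and examine them by DIC at the same validated stage. Tally absent, partial and complete alae. Run Fisher's exact test once for any alae and once for complete alae. Roughly 20 worms per genotype will catch severe suppression, while pinning a frequency near one half to within ten percentage points takes about 100. A wild type carrying the reporter cannot serve as this control, because it has no early alae to lose.

Where the strains disagree, report the unmarked value as the allele's penetrance. Suppression has not been established for other timing mutants or single-copy reporters, so let the comparison decide in those cases.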